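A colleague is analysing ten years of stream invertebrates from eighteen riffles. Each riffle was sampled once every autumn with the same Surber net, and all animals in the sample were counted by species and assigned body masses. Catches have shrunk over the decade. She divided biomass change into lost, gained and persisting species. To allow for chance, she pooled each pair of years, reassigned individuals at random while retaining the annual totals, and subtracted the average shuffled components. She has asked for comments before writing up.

The retained annual totals are the detail that matters. They carry the shrinking catch into every shuffle. If all species declined in equal proportion, the shuffles would reproduce the entire biomass drop, leaving nothing on average after subtraction. Pooling also mixes real turnover into the baseline. She should rebuild it within single visits.

1. For each sample of N animals, draw k from a Poisson distribution with mean N/2, redrawing unless both halves will contain animals. Pick k individuals without replacement for A, leaving B.
2. Partition A against B and B against A. Species exclusive to the first contribute their biomass as a negative loss, those exclusive to the second contribute gain, and shared species supply the remaining change. These are the lag-zero controls.
3. Compare years with the same halves, A to A and B to B, reporting biomass per half-sample. Whole samples miss fewer species and would not match the controls.
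4. Start from each of the first five years, keep lags with at least two year pairs, and try other starting windows.
5. Regress each component on lag, controls included, with random effects for riffle, starting year and comparison year. Use sign(x)√|x| if residuals are heavy-tailed.
6. Fit 1,000 random subsets, each using any riffle-year only once. Report the median estimate and the 2.5th and 97.5th percentiles.

She should then refit without the controls to see whether they alone create the trend, and again without species found in under 10% or 30% of riffles. Plotting controls and coverage, roughly 1 − singletons/N, by year will show whether noise shifts as catches thin.

Stream animals often clump, so halves may understate noise, and side-by-side samples would let her check. Splitting also cannot capture weather effects on catchability, and losses should not be called extinctions.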